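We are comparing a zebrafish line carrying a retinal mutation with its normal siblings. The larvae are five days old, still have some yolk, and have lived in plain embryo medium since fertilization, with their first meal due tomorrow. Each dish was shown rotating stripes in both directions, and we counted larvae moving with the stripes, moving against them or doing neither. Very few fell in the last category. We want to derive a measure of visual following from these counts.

Compare the ordinary following fractions, and leave the husbandry unchanged. To count as following, a larva must first swim scorably, with probability s, and then match the stripes, with conditional probability p. The expected score is therefore F = s × p. In feeding Xenopus tadpoles, satiety lowers s and mimics poor sight, which is why they are fasted for about 24 hours beforehand. These larvae have never eaten, so there is no meal to withhold, and the counts put s near one. Hence F is approximately p. Average F over both directions and compare the genotypes.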